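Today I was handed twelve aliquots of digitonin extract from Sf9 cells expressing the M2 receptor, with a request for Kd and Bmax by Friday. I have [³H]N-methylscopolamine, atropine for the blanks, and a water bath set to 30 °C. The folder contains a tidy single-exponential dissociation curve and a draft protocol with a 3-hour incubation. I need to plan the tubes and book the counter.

Binding in this extract peaks at roughly 20 minutes, then declines to a nonzero plateau lasting from 9 to 21 hours. If I stop at 3 hours, I will overstate affinity, capacity, or both. I might have blamed the decline on denaturation, but its leveling off favors slow redistribution toward lower affinity, which my dissociation curve cannot exclude. So I will incubate overnight, for about 15 hours. I will also follow concentrations below, near, and above the expected Kd of 10 nM through 21 hours, to check that each has settled.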